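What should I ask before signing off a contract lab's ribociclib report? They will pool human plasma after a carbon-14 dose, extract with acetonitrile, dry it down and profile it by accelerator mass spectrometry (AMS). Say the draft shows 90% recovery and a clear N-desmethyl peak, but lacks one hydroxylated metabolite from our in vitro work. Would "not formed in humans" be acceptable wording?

No. An unstable hydroxylated ribociclib metabolite can be missing from such a profile while LC-MS finds it in fresh plasma. Recovery follows carbon-14 alone, and a tenth is plenty to conceal one compound. The best bet is that it disappears somewhere in the long preparation, though it could survive at a level that AMS-guided fraction selection overlooks.

Ask the lab to spike plasma with microsomal incubate and divide it. One portion gets a single cold protein precipitation with no drying, and the other gets their whole procedure. They should measure the metabolite and the N-desmethyl product against parent, in replicate on the same LC-MS. A drop with the whole procedure demonstrates loss, and a matching N-desmethyl gain points to conversion. Then have them try freshly thawed study aliquots by LC-MS, with the quick preparation if the metabolite withstands it.

You can defend "not detected in processed extracts". Calling the N-desmethyl figure inflated would overreach, since lost metabolite might just sit in the unrecovered material. Leave that figure alone and withhold sign-off until the aliquots are examined.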